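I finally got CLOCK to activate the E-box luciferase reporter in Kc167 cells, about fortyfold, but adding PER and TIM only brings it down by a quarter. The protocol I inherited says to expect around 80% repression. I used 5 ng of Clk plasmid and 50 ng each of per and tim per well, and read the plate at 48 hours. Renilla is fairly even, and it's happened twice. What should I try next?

I'd lower the Clk plasmid first. PER represses CLK roughly stoichiometrically, and with fortyfold activation you may simply have more CLK than it can handle. Try 0.5, 1, 2 and 5 ng of Clk, each with 0, 50 and 150 ng each of per and tim, in triplicate. Keep total DNA constant with empty vector carrying the same promoter, and include reporter-only wells. Calculate repression against the matching Clk dose, and look for the lowest dose that still gives about tenfold activation. Dilute the Clk stock so that you pipette at least a microlitre into each master mix.

The next possibility is too little PER or TIM. Blot parallel wells for full-length proteins, remembering that poor TIM expression also leaves PER unstable. Inherited plasmids are worth sequencing in full, and check their promoters, since a metallothionein construct needs copper, usually 500 µM. If repression improves as Clk falls, it was the ratio. If it stays near 25% and either band is weak, make fresh preps from verified clones.

If both proteins are abundant, stain for PER to see whether it reaches the nucleus. Mostly cytoplasmic PER would suggest that your Kc167 cells process it differently, especially if the protocol was written for S2 cells. In that case, run the same DNA mixes in S2 cells, where this assay is well established, and move the assay there if you get the expected repression. For cytoplasmic PER, you could also test full-length importin α1 against empty vector, since it seems to limit PER/TIM import in some S2 sublines, though that may not hold for Kc167.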